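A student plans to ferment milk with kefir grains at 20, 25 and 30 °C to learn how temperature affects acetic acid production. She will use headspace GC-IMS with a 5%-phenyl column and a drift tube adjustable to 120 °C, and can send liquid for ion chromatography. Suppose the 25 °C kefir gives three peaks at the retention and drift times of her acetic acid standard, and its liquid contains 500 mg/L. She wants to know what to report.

**1. Do the match and the liquid result establish that the peaks are acetic acid?**

They do not. Ion chromatography shows that the liquid contains acid, but says nothing about which compound made the headspace peaks. On one setup, two acetic acid peaks are closely matched by ethyl acetate and another by diacetyl, and traditional kefir can contain both. The same setup can show no acid signal from kefir holding hundreds of mg/L. She therefore risks naming the acid and overlooking two aroma compounds. Outcomes vary from lab to lab, and neither difficulty is inevitable with a 5%-phenyl column, so she must examine her own system.

**2. How should she test the assignment?**

First, she runs a separate standard for each of the three compounds and compares their positions. Second, she examines similar kefirs containing at least 500 mg/L by ion chromatography. If these lack the peaks, she tentatively changes the labels, but only for peaks that agree with her own ethyl acetate or diacetyl.

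Third, she runs one kefir with and without extra acetic acid, taking it from 500 to about 1,000 mg/L to begin with. She matches the pH, since that influences how much acid enters the headspace. Unchanged peaks are not measuring the acid, while enlarged ones might still include an aroma compound.

**3. When should she alter the method, and what goes in her report?**

She alters it only if peaks overlap. For diacetyl, she heats the drift tube to about 120 °C, which shortens its drift time and moves it away from the acid. Because that temperature is not established for every instrument, she repeats all three standards. If overlap with either aroma compound persists, a polar column is the first thing to try.

With resolved standards and an acid response in kefir, she can match peaks normally. Short of that, she lists the three peaks as unassigned and compares the fermentation temperatures by ion chromatography.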